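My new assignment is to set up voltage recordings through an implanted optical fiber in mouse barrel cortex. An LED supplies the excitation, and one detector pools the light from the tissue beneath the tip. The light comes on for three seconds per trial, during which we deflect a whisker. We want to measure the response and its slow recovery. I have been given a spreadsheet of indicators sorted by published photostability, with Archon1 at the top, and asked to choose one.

I cannot choose from that column. Archon1's figure describes laser-lit single cells, whereas my fiber will pool weakly excited indicator with tissue background. It could give the dimmest signal and the steepest drift, perhaps several percent per trial. That estimate rests on sparse slice evidence, so I will pilot the candidates using identically lit trials without deflection and compare 100 × (F_start − F_end) / F_start before filtering. I will subtract those traces from the whisker trials, divide by resting fluorescence, and confirm that the correction flattens an independent blank trial.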